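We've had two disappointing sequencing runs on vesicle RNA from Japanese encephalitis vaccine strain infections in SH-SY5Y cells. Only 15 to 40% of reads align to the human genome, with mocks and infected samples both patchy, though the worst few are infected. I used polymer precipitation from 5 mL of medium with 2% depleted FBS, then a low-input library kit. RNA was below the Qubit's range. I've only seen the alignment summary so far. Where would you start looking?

Start by identifying the unaligned reads. Since mocks are patchy too, my bet is too little input RNA, leaving adapter products and background to dominate. Co-precipitated JEV probably makes the worst infected samples worse.

Run FastQC, trim adapters and kit-specific bases, and check insert lengths. Realign to human, JEV and cow together, including human rRNA, then run the leftovers through Kraken2 or BLAST. Check that your summary counts multimappers, since rRNA can make unique alignment look dreadful.

Mostly empty or very short inserts point to low input. Trimming may rescue some data, and another bead cleanup removes dimers, but the lasting fix is more material, say 20 to 30 mL of medium. Being below Qubit range is normal, so compare preps by qPCR instead.

Bovine reads implicate the FBS, which retains RNA after depletion. Wash the cells and collect serum-free for 24 hours if they tolerate it. Mixed bacterial reads suggest reagent background, which more input also helps, whereas mycoplasma means replacing the cultures.

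If JEV is abundant, deplete its RNA with custom probes, capture vesicles on CD63/CD81 beads, or try heating cleared medium, mocks included, with 1 U/mL RNase A at 56°C for 1 hour, spinning out denatured protein before precipitation. Heat opens flavivirus virions to digestion more readily than vesicles, but check JEV clearance and host RNA recovery by RT-qPCR first.

Before another full run, sequence a shallow pilot with a medium-only prep and a water blank. If samples still resemble the medium control, switch from polymer to concentration followed by size exclusion, which reduces serum carryover but retains virions.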